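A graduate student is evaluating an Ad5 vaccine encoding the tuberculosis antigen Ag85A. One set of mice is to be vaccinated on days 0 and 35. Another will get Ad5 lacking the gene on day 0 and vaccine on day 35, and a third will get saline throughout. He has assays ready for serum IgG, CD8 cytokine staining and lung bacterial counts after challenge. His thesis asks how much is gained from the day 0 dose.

**Question 1. Would a large difference between the first two sets answer his question?**

No. Mice previously exposed to Ad5 generally make weaker antibody and CD8 responses, or none, to a gene subsequently delivered by Ad5. The difference could be large even if two vaccinations were no better than one.

**Question 2. What should he add and calculate?**

He should add saline followed by vaccine, with the same vaccine dose, route and calendar, as his primary comparator. Call the mean log responses V for vaccine-first, S for saline-first and E for empty-first. V − S answers the thesis question. It splits into E − S, the effect of the vector, and V − E, the contribution of the antigen.

**Question 3. May he assume that the vector lowers every response?**

He should expect suppression but test for it, because outcomes are not uniform across laboratories. Antibodies sometimes increase, for example against fiber-displayed epitopes. He needs separate two-sided confidence intervals for E − S for IgG, CD8 cells and bacterial counts, remembering that higher counts mean poorer protection.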